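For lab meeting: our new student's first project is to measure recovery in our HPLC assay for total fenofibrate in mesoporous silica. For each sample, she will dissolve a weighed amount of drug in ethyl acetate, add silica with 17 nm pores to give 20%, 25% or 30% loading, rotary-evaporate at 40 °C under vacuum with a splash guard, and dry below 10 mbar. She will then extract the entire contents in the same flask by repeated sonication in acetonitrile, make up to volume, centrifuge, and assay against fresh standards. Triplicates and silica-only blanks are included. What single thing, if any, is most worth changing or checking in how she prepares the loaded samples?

For this to measure recovery, the weighed drug has to remain in the flask, remain fenofibrate, and then be available to the extraction. I want to know whether preparation could break any of those conditions.

My first thought is that some drug will dry onto the glass or crystallise outside the pores, especially at 30% loading. That would matter for a dissolution study or if she sampled the powder. Here she extracts the entire flask and measures total drug, so wall deposits and uneven loading are all counted.

Fenofibrate has negligible volatility at 40 °C, even under this vacuum, and brief contact with silica in ethyl acetate is unlikely to hydrolyse its hindered ester. Residual solvent or adsorbed water cannot distort the reference amount, since that is the drug weighed at the start. The 17 nm pores are much wider than the molecule, and any drug that resists acetonitrile is a real shortfall that the experiment is meant to measure. The blanks cover interference from the silica.

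The weakest step is keeping everything in the flask. A slurry can bump, and dry silica can puff into the splash guard, carrying drug away and mimicking poor extraction. The guard would catch that material without returning it. Still, losing a few percent of a white powder should leave an obvious deposit, and erratic bumping would tend to scatter the triplicates. Lowering the pressure gradually is ordinary rotary evaporator technique, and nothing described suggests that this preparation needs more than that.

I find no risk large enough to justify a change or an extra check. She should prepare the samples as planned.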